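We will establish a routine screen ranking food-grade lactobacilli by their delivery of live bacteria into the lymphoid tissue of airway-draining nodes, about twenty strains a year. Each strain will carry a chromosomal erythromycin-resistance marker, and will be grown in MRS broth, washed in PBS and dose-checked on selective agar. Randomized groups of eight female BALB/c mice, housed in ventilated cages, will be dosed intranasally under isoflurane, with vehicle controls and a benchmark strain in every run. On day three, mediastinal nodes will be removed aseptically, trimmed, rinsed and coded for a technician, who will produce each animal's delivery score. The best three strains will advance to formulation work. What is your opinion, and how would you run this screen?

The score has not yet been defined, so I need to work out what would make it mean live bacteria within lymphoid tissue. PCR or fluorescence alone would also count dead organisms carried in by phagocytes. Culture on erythromycin MRS agar establishes viability, and the chromosomal marker should be stable over three days without selection. Vehicle controls should reveal resistant resident flora.

Some of the inoculum will be swallowed or cleared by cilia, but with consistent dosing volume and anaesthesia, that is part of how well a strain delivers. Killing in transit also belongs in the result, provided the ranking is understood as live burden on day three.

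Location is harder to dismiss. These tiny nodes lie beside heavily dosed airways and within fat that contains its own immune clusters. Trimming and rinsing should remove most external bacteria, but organisms in the capsule, attached lymphatics or subcapsular sinus will remain. Once the node is ground up, they are indistinguishable from those that entered the cortex or paracortex. A sticky strain trapped at the margin could therefore outrank one that penetrates well, and the benchmark would not expose this.

Recovery could also vary by strain. Several bacteria inside one phagocyte may give a single colony, and any held in debris would be lost if the homogenate were filtered or clarified. With counts probably low, those losses could reorder the ranking.

I would keep the animal design and add two things. First, define the score as colonies per animal from the entire unclarified node homogenate, after gentle host-cell lysis shown to spare each strain. Second, before advancing the leaders, examine node sections from additional mice with a strain-directed RNA probe and sinus markers, favouring strains with both good viable counts and signal inside the tissue. I am fairly confident culture will rank live node-associated bacteria, but much less sure it would rank tissue entry by itself.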